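**Setting a harvest day for new progenitors**

Anyone giving Impatiens buds the standard two or three days with gene-delivering Agrobacterium could conclude that they cannot be transformed. They can, but they need about six, and nobody knows why. A duration established on one material may expire before another responds, leaving a false impression of incapacity.

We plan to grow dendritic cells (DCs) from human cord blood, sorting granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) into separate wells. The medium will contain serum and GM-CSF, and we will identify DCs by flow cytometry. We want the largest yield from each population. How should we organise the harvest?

These populations have no measured schedule in our medium. Borrowing a one-week protocol could make the slower one look barren, as the short incubation does with the buds.

There is a specific reason for suspicion. In mouse GM-CSF cultures, MDP-derived DCs peak by about day 7, while the mainly CD32b-positive GMP-derived DCs peak after the second week and need a three-week culture. Neither those dates nor that marker can be assumed for human cells, so run a pilot.

1. Seed enough replicate wells for at least 21 days.
2. Replace half the GM-CSF medium every three to four days.
3. Count absolute DC numbers on days 7, 14, 17 and 21.
4. Keep living cultures that lack DCs, and extend any still rising.
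5. Harvest each population at its own measured peak.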